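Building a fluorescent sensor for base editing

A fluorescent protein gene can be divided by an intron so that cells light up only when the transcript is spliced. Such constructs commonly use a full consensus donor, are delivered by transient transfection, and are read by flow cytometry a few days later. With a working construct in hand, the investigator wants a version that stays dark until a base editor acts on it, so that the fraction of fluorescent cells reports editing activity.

The usual first attempt is to mutate one of the intron's two opening bases and let the editor restore it. Such a sensor is likely to be substantially positive before editing, probably because consensus flanks maintain U1 pairing and high copy number compensates for imperfect splicing.

Build the off state with two hits instead. Change both donor bases, or change one and alter a flank, meaning the last exon base or intron positions three to six. Arrange for one edit to leave a tolerated single hit. The canonical donor need not return.

Clone several off states and their expected products, and transfect them without editor beside the parent, including a transfection marker. Keep pairs that combine background-level darkness with a strong on state. This check matters because the rule derives from one intron in two cell lines.

Calculate signal as percent positive with editor divided by percent positive for the cloned on state, identically gated, and report intensity too. Confirm that nickase or nuclease alone gives no signal. Finally, sequence edited reporters, then clone and test any bystander products.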